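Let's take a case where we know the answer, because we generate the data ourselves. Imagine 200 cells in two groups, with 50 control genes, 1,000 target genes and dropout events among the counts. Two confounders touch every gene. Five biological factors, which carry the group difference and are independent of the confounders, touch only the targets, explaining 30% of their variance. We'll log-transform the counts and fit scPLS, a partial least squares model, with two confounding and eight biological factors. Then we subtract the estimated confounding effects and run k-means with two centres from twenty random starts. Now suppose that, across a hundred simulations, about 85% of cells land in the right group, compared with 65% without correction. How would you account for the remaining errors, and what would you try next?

The model identifies confounders as variation shared by controls and targets, while biological factors load only on targets. We might worry that fitting eight biological factors instead of five would misallocate variation. However, the controls anchor the two confounders, whose number is correct, so the spare factors should mostly fit noise. We also subtract only the confounding part, leaving whatever those extra factors capture in the data. They are unlikely to explain much of the missing 15%.

We would attribute the gain to successful correction, and the remaining errors mainly to overlap between the groups. Biology explains only 30% of target variance, and only part of that separates the groups. Counting noise and dropout blur cells further, confounder estimates are imperfect, and k-means can be drawn towards variation within groups.

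Next, we would subtract the true confounding effects to see how much better correction could achieve, then rerun without dropout to measure its cost. Clustering the true biological scores would show how much error persists with measurement noise removed.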